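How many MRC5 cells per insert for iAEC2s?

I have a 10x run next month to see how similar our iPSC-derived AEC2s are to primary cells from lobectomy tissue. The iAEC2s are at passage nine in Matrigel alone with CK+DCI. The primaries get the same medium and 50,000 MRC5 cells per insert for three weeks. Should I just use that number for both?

**Best answer:** Give the iAEC2s none. Within a week, MRC5 lowers their SFTPC and drives some into a KRT17-positive transitional state, so you would underestimate their resemblance to primary cells.

Start your primary cocultures 21 days before the run. Plate the faster iAEC2s feeder-free, at 400 cells/µL, seven days before it. Keep both in CK+DCI, capture together at similar confluence, and disclose the differing feeders and durations.

This hasn't been tested across many lines, so use a one-week pilot to check your growth rate, SFTPC and KRT17.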